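Dear student,

Dim ocean microbes can vanish against a glowing filter if they are embedded in agarose before fluorescent labelling. The gel is only there to secure them, but it raises the background, possibly by trapping dye, and active cells go uncounted.

Lipid vesicles used as model cells can mislead too. Antibody fragments with aromatic attachments can bind them even without a target, probably through greasy contacts, exaggerating recognition. Both supports apparently acquire a signal of their own, which brings me to your plan.

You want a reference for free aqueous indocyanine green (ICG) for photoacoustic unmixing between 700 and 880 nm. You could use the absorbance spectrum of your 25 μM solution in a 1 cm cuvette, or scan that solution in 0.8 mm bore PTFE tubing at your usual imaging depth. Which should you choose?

The tube provides about twelve times more surface per volume. Its wall is your agarose or vesicle, and ICG is the label that settles on it. On PTFE this dye also appears to aggregate, giving a ring, a peak about 20 nm redder and less difference between its bands. Your unmixing would be searching for the wrong spectrum.

Start with the cuvette curve. Before trusting any tube version, scan it beside water and absorbance-matched copper and nickel sulfate in identical tubes. Calibrate on copper, and use nickel's agreement with its cuvette spectrum to test the scanner. If nickel passes but ICG alone shows a ring and a shift, keep that tube curve out of your library.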